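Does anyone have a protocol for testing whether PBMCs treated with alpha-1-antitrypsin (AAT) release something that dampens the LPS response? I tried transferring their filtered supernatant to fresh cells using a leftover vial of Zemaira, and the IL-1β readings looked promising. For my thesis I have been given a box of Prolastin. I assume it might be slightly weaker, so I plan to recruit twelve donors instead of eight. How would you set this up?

Your change of product removes a reducing step from the protein's manufacture. Zemaira's purification leaves much of its single cysteine, Cys232, as a free thiol, whereas Prolastin is thiol-poor. Filtrate activity tracks that thiol. Expect thiol-rich material to lower IL-1β by very roughly a quarter to a half, and Prolastin to do about nothing, even with twelve donors. Ignore rankings from ATP-triggered release, where oxidized AAT is the active form.

1. Buffer-exchange each lot, which will not uncap the cysteine, and run a fluorimetric thiol assay. Divide blank-corrected thiol molarity by protein molarity, taking 4 mg/ml as 77 µM. This check matters most.
2. To locate any difference, alkylate with iodoacetamide, digest with trypsin and compare alkylated Cys232 peptides by mass spectrometry. Omit the customary reduction, which would erase the difference.
3. Treat PBMCs with 4 mg/ml AAT for 30 minutes. Leave out serum, since it contains AAT and antioxidants. Filter at 3 kDa and measure thiols immediately. There is no validated cutoff, so include a known active lot.
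4. Culture fresh PBMCs in the filtrates with 1 µg/ml LPS for six hours, testing both products within each donor. Include untreated-cell, oxidized-AAT and cell-free AAT filtrates. All should be inactive, and activity in the last suggests product carryover.
5. Read secreted IL-1β. Do not expect its mRNA, or TNF, IL-6 or IL-8 release, to move.
6. Calculate donor numbers from a pilot of your intended lot. If it is inactive, get thiol-rich material and retain Prolastin as a comparator.

The evidence is limited, small effects remain possible, and the mediator is unknown. Chemical oxidation also damages methionines and elastase inhibition, so test causality by selectively blocking the thiol, and by reducing Prolastin, removing the reductant and looking for restored activity. None of this ranks the products for antiprotease activity, direct effects of intact AAT or patient benefit.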